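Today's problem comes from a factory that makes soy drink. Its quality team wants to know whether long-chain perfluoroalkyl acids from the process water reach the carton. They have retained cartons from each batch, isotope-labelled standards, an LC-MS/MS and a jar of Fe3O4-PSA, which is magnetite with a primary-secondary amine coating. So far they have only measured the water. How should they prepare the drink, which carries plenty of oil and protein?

You see an amine, and you probably think of a weak anion-exchange cartridge: load, wash with solvent, elute with ammonia. Try that here and you may pour your analytes away with the wash. These particles seem to hold long-chain PFAS partly by charge and partly by hydrophobic attraction, and acetone alone breaks that hold. Any ammonia you add afterwards probably collects just the residue. So acetone is your eluent, and the oil has to go before loading.

We will borrow a milk procedure. Put labelled standards into 2 g of drink, then extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride. Centrifuge, hold the supernatant at −20 °C for an hour, and filter off the fat and protein.

Dilute 1 mL twentyfold with water and bring it to pH 6, since the surface loses its positive charge around pH 8. Vortex with 20 mg of particles for ten minutes and collect them with a magnet. Resist using more sorbent or more time, as either can reduce recovery.

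Now sonicate them in 2 mL of acetone for 30 seconds, and keep that liquid. It is your sample. Remove the particles, evaporate almost to dryness under nitrogen, and take up the residue in 200 µL of methanol. Use polypropylene vials with no PTFE liner.

The evidence is narrow, resting on one laboratory's particles in milk, so check soy for yourselves. Run blanks and spiked drink, include a final ammonia rinse, and measure every fraction. For this check, add the labels after elution, or they will conceal losses. Absolute recovery is 100 × (found − unspiked) / added, allowing for the aliquot. Your finished method should give corrected recoveries of 70–120% with relative standard deviations under 20%. Short-chain acids and neutral precursors need their own testing.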